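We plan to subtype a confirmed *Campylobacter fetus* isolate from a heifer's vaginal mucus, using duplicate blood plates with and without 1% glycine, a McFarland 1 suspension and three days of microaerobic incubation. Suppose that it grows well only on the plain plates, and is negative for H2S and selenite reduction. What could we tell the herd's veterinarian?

You would be sorting by a single cutoff, so ask whether an atypical organism could land on the wrong side. Rules drawn around typical cases miss the others, much as counting only visible organoids overlooks mammary progenitors that make small clones.

With glycine, that mistake requires growth. Some subsp. *venerealis* strains tolerate up to 1.1%, so colonies at 1% can be wrongly called subsp. *fetus*, a name that needs growth above 1.1%. Your isolate would already have stopped at 1%, with the plain plates showing that the inoculum was viable. Higher concentrations would add nothing.

Read the result in the usual way. Glycine inhibition with both biochemical tests negative indicates classical subsp. *venerealis*. Give the veterinarian that presumptive identification, and send the isolate for the routine genetic confirmation that this finding calls for.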